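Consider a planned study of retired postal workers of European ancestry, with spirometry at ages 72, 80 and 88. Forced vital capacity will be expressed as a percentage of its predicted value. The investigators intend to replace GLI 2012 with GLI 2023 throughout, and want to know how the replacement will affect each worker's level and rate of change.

These visits straddle 78, the age after which GLI 2023 predicts a higher FVC than any GLI 2012 group for women of average height. Men cross near 91, and taller people earlier.

For measured volume V and prediction P, the score is S = 100V/P. Since V is unchanged by rescoring,

S(new) = S(old) × P(old)/P(new).

Past the crossover, that multiplier is below one, so even European scores drop. Taking logarithms and differentiating with age gives

relative change in S = relative change in V − relative change in P.

Over ages 65 to 95, P declines about a quarter to a third more slowly in relative terms under GLI 2023. Less of the measured loss is offset, so S trends further downward.

An average of the four group predictions cannot leave their range, whereas a refitted regression such as GLI 2023 can. GLI 2012 Other is that average, although this does not establish greater accuracy.

Therefore tabulate P and its annual percentage change under both references for the workers' ages, sexes and heights before switching, then report levels and slopes under both GLI 2023 and Other.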